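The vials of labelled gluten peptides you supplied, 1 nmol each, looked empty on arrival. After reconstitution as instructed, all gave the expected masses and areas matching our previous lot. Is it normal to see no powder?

Yes, that is completely normal. One nanomole of a typical peptide weighs only 1 to 4 micrograms and dries to a film that is usually invisible. Your masses and peak areas confirm that the peptides are there as expected, so go ahead and use them.

Spin any remaining vials briefly before opening, and freeze the reconstituted stock in single-use aliquots in low-binding tubes.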